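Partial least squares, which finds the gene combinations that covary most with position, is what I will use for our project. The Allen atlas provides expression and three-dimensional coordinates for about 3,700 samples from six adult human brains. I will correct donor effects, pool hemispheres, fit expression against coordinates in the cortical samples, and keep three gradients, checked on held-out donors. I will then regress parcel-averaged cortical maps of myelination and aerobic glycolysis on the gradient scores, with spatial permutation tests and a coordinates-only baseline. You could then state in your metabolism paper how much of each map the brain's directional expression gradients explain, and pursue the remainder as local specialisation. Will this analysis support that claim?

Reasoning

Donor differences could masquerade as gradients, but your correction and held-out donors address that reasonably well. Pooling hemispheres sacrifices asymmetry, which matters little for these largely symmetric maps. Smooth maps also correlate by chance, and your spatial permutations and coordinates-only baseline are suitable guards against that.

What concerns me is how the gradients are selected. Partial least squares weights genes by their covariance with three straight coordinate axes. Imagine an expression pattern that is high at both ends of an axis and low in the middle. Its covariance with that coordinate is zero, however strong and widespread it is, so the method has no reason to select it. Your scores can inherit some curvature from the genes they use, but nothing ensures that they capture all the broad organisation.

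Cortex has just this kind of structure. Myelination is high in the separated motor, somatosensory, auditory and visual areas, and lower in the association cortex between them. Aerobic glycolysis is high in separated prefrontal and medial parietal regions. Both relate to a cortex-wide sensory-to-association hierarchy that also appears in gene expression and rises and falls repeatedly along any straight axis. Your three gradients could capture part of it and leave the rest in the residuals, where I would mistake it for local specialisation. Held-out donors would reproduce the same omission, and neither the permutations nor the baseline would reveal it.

Even the directional share may be incomplete, because the gene weights depend on which tissue enters the fit. You have samples from the entire brain, and I would be writing about the brain's gradients, yet only cortex defines them. Would the other structures sharpen those weights or merely distract from cortical variation?

Logic does not settle that. It has been found experimentally that including subcortex, brainstem and cerebellum can give scores that follow both of your cortical maps more closely. The evidence is narrow, and extra samples may account for some of the gain, but running the fit both ways on identical parcels would cheaply show whether it applies.

As planned, then, the analysis risks understating the figure I would publish. Derive the three gradients from all samples, without normalising structures separately, then project onto cortex and compare with your original fit. Before I pursue the residuals, check them for long-range structure. I am fairly sure that the comparison is necessary, though less sure how far it will move the number.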